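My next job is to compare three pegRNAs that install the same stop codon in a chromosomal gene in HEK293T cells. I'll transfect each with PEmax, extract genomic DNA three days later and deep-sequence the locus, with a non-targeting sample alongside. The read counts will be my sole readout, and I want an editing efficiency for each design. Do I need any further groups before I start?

A protein signal can fall without the intended edit being written. That is seen with plasmid reporters in HEK293T cells, where a targeted nickase that lacks reverse transcriptase gives modestly less protein than a non-targeted editor. Anyone who wants to attribute such a fall to editing needs both proteins tested with targeting and non-targeting pegRNAs, plus sequencing.

I'm not inferring anything from protein, however. Each of my reads either contains the designed change or doesn't, and lowering expression cannot put a stop codon into it. My target is also chromosomal, so there is no pool of unused reporter plasmids swelling the denominator. Whatever produces the reporter background, a nickase group wouldn't change my calculation.

The groups I have are enough. I'll collect more than 50,000 reads per amplicon, count those with the intended edit and no indels, and divide by all mapped reads. The non-targeting sample will show the level of stray calls at that position. Then I'll take the pegRNA with the highest efficiency forward.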